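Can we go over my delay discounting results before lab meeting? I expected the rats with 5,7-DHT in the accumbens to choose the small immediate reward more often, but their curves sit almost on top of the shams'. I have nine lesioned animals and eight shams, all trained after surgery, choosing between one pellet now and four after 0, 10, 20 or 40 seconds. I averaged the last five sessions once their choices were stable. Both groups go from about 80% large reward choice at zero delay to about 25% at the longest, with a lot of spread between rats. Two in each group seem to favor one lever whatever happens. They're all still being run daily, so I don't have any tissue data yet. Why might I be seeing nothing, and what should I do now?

My best bet is that accumbens serotonin loss has little effect on baseline choice in this task. Even widespread depletion has inconsistent effects on delay discounting, with more consistent effects on premature responding. But you can't call this a true negative yet.

The first gap is the unverified lesion. Depletion may have been incomplete, or fibers may have regrown during training, which also allowed time for compensation. The second is sensitivity. Nine versus eight gives you 80% power only for a difference of about 1.5 standard deviations. Also, 80% large reward choice at zero delay is a little low, and your four lever-biased rats may explain both that and much of the spread.

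Before lab meeting, plot every rat's curve and show the group difference in area under the curve with its confidence interval. Present it with and without the biased rats, labeling the exclusion as post hoc. Check whether they favor the small or large reward lever, since always choosing the large one could be real delay tolerance. If the others reach about 90% at zero delay, the task is working. Look at acquisition, omissions and latencies too, because stable sessions could hide an early effect.

While they're still running, give everyone a few sessions with no delays, then swap the levers. Rats that follow the four pellets are tracking reward size, while those that stay put are biased or inflexible and need extra forced-choice training. If your protocol covers a drug challenge, do that before the swap. Amphetamine is a reasonable choice, since serotonin depletion can alter its effect without shifting baseline choice.

Then collect tissue promptly for accumbens serotonin, 5-HIAA, dopamine and noradrenaline, with dorsal striatum for comparison. If depletion is around 70% or more and selective, report no evidence of a large effect. If it's poor, review toxin handling, placement and the interval since surgery. Cortical serotonin can recover within about three months of local infusion, and the accumbens may recover too, though that's less certain. To tell a failed lesion from a faded one, assay a few newly lesioned rats and shams at about three weeks. I'd only repeat the behavior with larger groups, trained before surgery, matched on baseline discounting and tested in the first weeks afterward.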